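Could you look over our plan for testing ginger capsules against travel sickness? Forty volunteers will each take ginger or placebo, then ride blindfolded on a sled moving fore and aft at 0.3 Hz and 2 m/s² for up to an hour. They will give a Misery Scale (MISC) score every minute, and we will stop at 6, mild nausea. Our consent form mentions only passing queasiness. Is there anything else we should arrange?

Either stop earlier or tell volunteers that some will probably vomit. The scale orders symptoms without timing them, and mild nausea can turn into retching within 30 seconds, even after steady scores.

If vomiting is unacceptable, stop at the first score of 5 or higher, or at 4 if avoidance matters more than data. Neither cutoff is proven to prevent it. Have volunteers announce changes immediately, and never prolong a ride because it seems to be going well. For steadily rising responses, you can still compare groups using final score divided by ride time.

If you keep 6, multiply your 40 single rides by a planning risk of 6–25%. That gives about two to ten people retching or vomiting. Write the consent form and stock cleaning supplies for ten, taking no credit for the ginger.

That range rests on thin evidence, mostly from susceptible young men, so pilot your rule. Keep recording after the sled stops, count cases, and lower the cutoff if necessary. Even 15 uneventful pilot volunteers leave room for a risk near 3/15, or 20%.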